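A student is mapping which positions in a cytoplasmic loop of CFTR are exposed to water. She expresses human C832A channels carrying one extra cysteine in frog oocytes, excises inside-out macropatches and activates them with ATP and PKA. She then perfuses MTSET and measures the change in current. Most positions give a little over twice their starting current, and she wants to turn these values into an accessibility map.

Write leak-subtracted current as I = N × P × i, the product of channel number, open probability and unitary current. With N constant, the ratio F = I(after)/I(before) captures everything the reagent does to gating and conduction.

Suppose MTSET multiplies current by b through the background and by s through the new cysteine. If these act independently, F(mutant) = b × s and F(parent) = b, so s = F(mutant)/F(parent).

Reading F directly assumes that b is one. For C832A, expect two to three, before or after PKA. Her doubling thus implies s near one and gives no evidence of exposure, even if it outlasts rinsing. By contrast, responsive regulatory-domain sites can increase some ten- to twentyfold before PKA.

She should record matched parent patches and score only significant departures from them, leaving other positions undetermined. MTSES is no remedy, because 50 µM irreversibly suppresses the parent, leaving a small, unreliable divisor. Reports on these effects conflict, so she must measure b for each reagent in her own oocytes.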